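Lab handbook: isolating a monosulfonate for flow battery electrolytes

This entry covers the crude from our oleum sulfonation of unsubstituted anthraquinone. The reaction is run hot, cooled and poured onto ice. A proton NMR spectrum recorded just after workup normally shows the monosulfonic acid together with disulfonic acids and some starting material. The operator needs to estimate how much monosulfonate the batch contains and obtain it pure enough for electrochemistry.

A hasty estimate that counted the disulfonic acids as future product would overstate the yield. That expectation belongs to emodin, and possibly other hydroxyl-rich arenes. Crude polysulfonated emodin falls back to one monosulfonic acid within about three hours in acetonitrile/hexane at room temperature. Our substrate has no activating hydroxyl groups, and its sulfonic acids would need hot aqueous acid or harsher treatment to desulfonate. Proceed with an ordinary separation.

1. Take the first spectrum as the batch composition, because the ratio will hold at room temperature.
2. Divide a resolved integral for each species by its proton count, then divide by the sum of those values. This gives mole fractions. Use a weighed internal standard for absolute amounts.
3. Filter the aqueous mixture, because unreacted anthraquinone is practically insoluble in water.
4. Salt out and recrystallize the sodium monosulfonate, because the disulfonates are more soluble. A waiting period to change the ratio would gain nothing.
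5. Check purity by NMR. If too much disulfonate formed, reduce the next reaction's time or oleum strength, because selectivity here is set during sulfonation.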